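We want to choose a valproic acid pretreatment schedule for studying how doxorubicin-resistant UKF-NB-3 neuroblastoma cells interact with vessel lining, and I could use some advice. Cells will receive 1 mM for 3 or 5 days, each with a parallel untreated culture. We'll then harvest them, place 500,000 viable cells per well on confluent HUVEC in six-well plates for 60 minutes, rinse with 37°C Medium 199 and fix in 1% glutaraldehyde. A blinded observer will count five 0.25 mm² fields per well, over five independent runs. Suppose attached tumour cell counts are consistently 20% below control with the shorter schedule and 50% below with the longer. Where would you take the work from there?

My first thought is whether fewer attached cells could simply mean less growth, since valproate can slow proliferation. But equal viable numbers are loaded after pretreatment, so only the 60 minutes on HUVEC matter. With a doubling time of roughly a day, controls would gain about 3%, even if treated cells stopped dividing entirely. That cannot explain a 20% deficit, let alone 50%.

Next I wonder what harvesting does. Trypsin can clip adhesion receptors, and denser control cultures might need longer exposure or come off in clumps. To create this result, handling would have to differ substantially between arms in every run. Extra digestion of controls would tend to shrink the gap, and clumps would be visible both at loading and in the fields. I would use the same brief, gentle detachment throughout, but I see no reason to distrust the difference.

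Could carried-over valproate be acting on the endothelium? Pelleting and resuspending in fresh medium should leave roughly tens of micromolar at most, too little to do much in an hour, and the amount would be similar for both schedules. The warm Medium 199 rinse retains the divalent cations that adhesion needs, and glutaraldehyde arrives only after loose cells have gone, so neither should favour one arm.

I would therefore read this as a real reduction in adhesion that grows with pretreatment time, and take 1 mM for five days forward, keeping three days as an intermediate point. Next I would measure surface NCAM and integrins by flow cytometry on identically harvested cells, then block or knock down whichever candidates change to see whether they account for the effect. After that I would test attachment under flow and transendothelial migration, adding the parental line to learn whether the response is particular to resistant cells.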